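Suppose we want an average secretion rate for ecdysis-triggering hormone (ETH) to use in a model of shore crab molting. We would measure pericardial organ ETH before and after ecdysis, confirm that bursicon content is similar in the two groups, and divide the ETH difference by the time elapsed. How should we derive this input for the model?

Each reading is the true store S times the fraction recovered, f. Your rate is therefore (f₁S₁ − f₂S₂)/time, which is positive even with unchanged stores whenever f₂ is smaller than f₁.

Incomplete organs can yield much less ETH, probably through loss of the ETH-rich bars beside the branchiocardiac veins. Bursicon extends throughout the organ, so it cannot vouch for f until shown to track that loss.

Inspect organs before extraction and keep only complete ones. If both stages pass, calculate (S₁ − S₂)/time as net store loss. If either cannot be verified, leave this rate out of the model.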